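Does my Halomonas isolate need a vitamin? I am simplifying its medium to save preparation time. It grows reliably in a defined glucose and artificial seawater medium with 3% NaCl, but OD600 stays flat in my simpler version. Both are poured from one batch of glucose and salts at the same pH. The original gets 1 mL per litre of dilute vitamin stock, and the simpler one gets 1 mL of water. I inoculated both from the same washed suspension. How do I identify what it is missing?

A vitamin requirement is the sensible reading, and you can go straight to omission and add-back tests.

Failure in a new medium can mislead when the base changes, as when Halomonas is moved from Marine Broth to LB at matched NaCl. The salt requirement often rises with that move, and you would try 8% NaCl before looking for nutrients. Your cultures share one batch of base, with the same salts, carbon source and pH. Only a trace of vitamins differs, so stay at 3%.

1. Make a separate sterile stock of each vitamin in the mixture. Use clean vessels, because very small residues can support growth.
2. Prepare the complete medium, a version without vitamins, and a series lacking one vitamin each. Keep the added volumes equal.
3. Wash cells in the vitamin-free base, which limits carryover without an osmotic shock.
4. Inoculate replicates at OD600 0.05 and incubate at your normal temperature, with sterile blanks. Read until the complete control reaches stationary phase, and keep the negative cultures longer to catch slow growth.
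5. Compare maximum OD600 and growth rate. The rate is the slope of the natural logarithm of blank-corrected OD600 against time, over at least two hours of exponential growth.
6. Transfer growing cultures into fresh medium of the same composition a couple of times. Stored vitamins can hide a requirement during the first passage.
7. Wherever an omission stops growth, add that vitamin back at its original concentration. Restored growth that persists on subculture is your evidence for a requirement.
8. Finally, test the base with only the vitamins you identified. If that fails, test combinations of the others, since one may substitute for another.

Write down the requirement together with the base recipe and its NaCl concentration, as those are the conditions under which you established it.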